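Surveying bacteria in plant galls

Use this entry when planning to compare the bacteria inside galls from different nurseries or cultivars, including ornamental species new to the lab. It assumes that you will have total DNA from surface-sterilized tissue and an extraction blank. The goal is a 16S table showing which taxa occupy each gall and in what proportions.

Most people would pick chloroplast-discriminating primers, size-select the product and sequence everything. Yet organelle rRNA genes can still amplify. These precautions leave hardly any host reads in poplar or olive, but over 90% in tomato galls.

1. Sequence a pilot of about three extracts and the blank, using 799F/1193R (V5–V7) and excising the bacterial band. This matters most, because it shows whether you need blockers. With few host reads, go to step 7.

2. Design a blocking oligo for each organelle that appears. Match the host exactly and bacteria poorly for selective suppression, and add a 3′ C3 spacer to prevent extension. Tomato galls need both organelles blocked, which gives about twentyfold enrichment while leaving mostly host reads.

3. Put the blockers in the first PCR, before host products accumulate. Use a 25 µL high-fidelity reaction containing 25 ng DNA and 0.2 µM of each primer. Bead-clean, size-select and index.

4. Optimize annealing temperature and blocker concentration, since both govern binding. Five to ten times the primer concentration may be suitable.

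5. Sequence identical extracts with and without blockers, because labs differ in the enrichment they achieve. Blockers can conceivably add modest bias. Require a higher bacterial share and no consistent taxon loss at equal bacterial depth.

6. If that check fails, redesign the oligos or sequence deeper. A peptide nucleic acid clamp might also help.

7. Allow at least D/f reads per sample, since only bacterial reads count. D is the bacterial depth where rarefaction plateaus, about 10,000 for tomato galls, and f is your lowest bacterial fraction. With that D, an f of 0.05 requires 200,000 reads.

8. Freeze the protocol. Switching primers alters gall profiles far more than blocking does, so run the whole survey with one region and one recipe.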